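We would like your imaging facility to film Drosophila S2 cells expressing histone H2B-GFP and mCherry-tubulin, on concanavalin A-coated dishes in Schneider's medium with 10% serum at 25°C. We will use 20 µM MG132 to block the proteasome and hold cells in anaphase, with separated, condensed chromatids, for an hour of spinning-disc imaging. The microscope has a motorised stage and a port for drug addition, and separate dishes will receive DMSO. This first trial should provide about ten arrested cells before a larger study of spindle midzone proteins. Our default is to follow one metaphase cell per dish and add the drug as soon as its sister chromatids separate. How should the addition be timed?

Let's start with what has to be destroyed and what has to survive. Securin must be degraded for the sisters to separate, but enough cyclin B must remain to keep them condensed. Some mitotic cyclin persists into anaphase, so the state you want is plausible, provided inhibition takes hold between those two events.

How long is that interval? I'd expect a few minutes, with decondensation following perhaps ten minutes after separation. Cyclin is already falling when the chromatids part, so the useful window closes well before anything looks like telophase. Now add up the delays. Spotting separation and mixing in the drug might cost a minute or so. The term that matters is how long MG132 then needs to inhibit the proteasomes of an S2 cell, and there's no reason it must match the figure for another cell type.

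You can't reason your way to that value; it has had to be measured experimentally. S2 cells turn out to need 20 µM MG132 around 30–60 minutes ahead of separation. That's far longer than anaphase, so your default would give you cells that decondense as usual.

Since you can't tell which cell will separate three-quarters of an hour from now, let the stage follow lots of them. I'd mark as many metaphase cells as fit into a five-minute round, take one baseline round, and add the drug immediately, with DMSO in the control dishes. Don't give up when the first dividers exit. Keep those that separate between about half an hour and an hour after dosing, then film them for your full hour, repeating dishes until you have ten.

The timing is only loosely established, so note each cell's dosing-to-separation interval and whether it holds. That will tell you where your own window lies.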